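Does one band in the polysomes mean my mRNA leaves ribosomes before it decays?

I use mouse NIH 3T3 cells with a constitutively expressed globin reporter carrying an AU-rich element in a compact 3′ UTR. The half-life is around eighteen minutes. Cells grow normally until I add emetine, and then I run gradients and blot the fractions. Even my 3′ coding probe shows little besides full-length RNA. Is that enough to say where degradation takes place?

Your promoter is still running when you harvest. It continually replaces the full-length RNA, which can outshine ribosome-bound fragments, so their apparent absence says little about where decay occurs.

Let the existing transcripts age for about one half-life first. Put actinomycin D on the cells at 5 µg/mL, wait eighteen minutes, and add emetine on top at 100 µg/mL. Collect ten minutes afterward and fractionate as before. Probe each end of the coding region separately. If a nuclease is trailing the ribosomes from the 5′ end, the polysomes should contain shorter RNAs that only the 3′ probe detects.

Expect a dimmer blot with a better proportion of fragments. Full-length RNA declines roughly as 2^(−t/half-life), so an hour's wait would leave only about a tenth.

There is little evidence on the best timing in mouse cells. Test nine minutes and no actinomycin D as well, and check that the drug does not alter your polysome trace. Any fragments you see have been deliberately enriched, so don't report their intensity as a steady-state level.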